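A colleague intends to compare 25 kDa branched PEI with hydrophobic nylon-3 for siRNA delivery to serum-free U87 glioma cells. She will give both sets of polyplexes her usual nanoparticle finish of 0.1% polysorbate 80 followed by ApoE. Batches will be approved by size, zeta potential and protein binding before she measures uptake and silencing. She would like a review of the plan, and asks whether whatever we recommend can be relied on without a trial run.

Good particle measurements and strong ApoE binding do not show that a polyplex will enter cells. Her finish abolishes uptake with both polymers in serum-free glioma culture, while increasing the ApoE seen on a gel. Nylon-3 particles become larger and less uniform, but the PEI batch could pass all three checks and still enter no better than free siRNA.

She should remove the polysorbate step. Diluting it is no dependable fix, because lower concentrations destabilize PEI polyplexes in buffer and are not known to restore uptake. The revised procedure is as follows.

1. Form the complexes in 10 mM HEPES, pH 7.2, for 30 minutes, using a protonatable amine-to-phosphate ratio of 7 for PEI and 5 for nylon-3.
2. Reserve an uncoated portion. Bring the rest to 12.5 µg/mL ApoE and hold it at room temperature for one hour.
3. Expose cells in 24-well plates to 50 pmol of labelled siRNA per well for 24 hours without serum, supplied as coated polyplexes, uncoated polyplexes or free siRNA.
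4. Suppress surface fluorescence with trypan blue and run the cytometry.
5. Quantify target mRNA relative to scrambled siRNA.

She needs no trial to justify abandoning the precoat or ceasing to approve batches by their ApoE bands. She can also take the direct recipe as a working starting point for uptake. Typical gains are about 15% for PEI and 70% for nylon-3, although her own controls must establish the gain in her cultures.

She cannot assume a benefit in silencing. PEI yields no clear knockdown here with or without ApoE. Nylon-3 alone reduces mRNA by about a third, and the evidence for a further improvement is thinner. She should drop the precoat now and run a knockdown comparison before committing to ApoE.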